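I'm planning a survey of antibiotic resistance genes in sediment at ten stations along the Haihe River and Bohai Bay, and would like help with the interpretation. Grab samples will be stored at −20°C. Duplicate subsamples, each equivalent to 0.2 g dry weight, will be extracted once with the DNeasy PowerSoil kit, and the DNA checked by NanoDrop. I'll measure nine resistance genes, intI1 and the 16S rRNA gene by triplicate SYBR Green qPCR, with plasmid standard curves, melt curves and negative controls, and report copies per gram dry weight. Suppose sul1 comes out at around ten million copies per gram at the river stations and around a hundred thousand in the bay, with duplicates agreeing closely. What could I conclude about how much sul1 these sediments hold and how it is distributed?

I picture a sul1 copy inside a bacterium lodged in a silt aggregate. Freezing may rupture its host, but the gene stays in the sample. During bead beating, its cell may remain sheltered, or it may burst and release the DNA onto clay surfaces. Either way, the next spin can send that copy into the discarded pellet.

Would I notice? The plasmid standards never meet sediment, NanoDrop sees only recovered DNA, and duplicates lose similar fractions. My rough expectation is that one extraction could miss half or more, varying with texture and organic content. That matters directly for copies per gram.

Could it create the gradient? Bay recovery would have to be a hundred times worse, which seems unlikely. The same goes for PCR inhibition after this kit's cleanup, and a dilution series would check it.

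I would conclude that extractable sul1 is roughly a hundredfold higher in the river, but that both figures probably understate what the sediments hold, perhaps severalfold. Small differences between stations could reflect recovery. I would report sul1 relative to 16S too, and before claiming totals, re-extract representative river and bay pellets until yields tail off, summing the copies and checking recovery with a whole-cell spike.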